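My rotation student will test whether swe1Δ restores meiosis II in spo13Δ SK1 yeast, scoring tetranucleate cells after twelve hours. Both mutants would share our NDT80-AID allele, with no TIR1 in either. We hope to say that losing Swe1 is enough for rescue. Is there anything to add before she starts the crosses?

Have her make both mutants with untagged NDT80 as well. Your AID allele is effectively another mutation: it reduces Ndt80 around tenfold without TIR1 and restores meiosis II in roughly half of spo13Δ cells, while scarcely changing wild type. Sharing it between strains cannot show that swe1Δ is enough.

She should score all four together, uninduced, and compare protein at matching stages using an Ndt80 antibody. Say that losing Swe1 suffices if untagged spo13Δ swe1Δ regains meiosis II. Otherwise, report that it does not rescue alone.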